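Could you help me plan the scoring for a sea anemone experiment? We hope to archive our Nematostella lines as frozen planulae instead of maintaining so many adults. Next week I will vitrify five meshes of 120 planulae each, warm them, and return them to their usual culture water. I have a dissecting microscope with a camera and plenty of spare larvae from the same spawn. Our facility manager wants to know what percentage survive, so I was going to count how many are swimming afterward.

Plan to measure the swimmers as well as count them. Vitrified coral larvae can apparently break into pieces that swim and look like smaller larvae, letting one individual enter the tally more than once. That evidence is limited and may not carry over to anemones, but your spare planulae let you check.

1. Confirm the number on each mesh, N, before cooling. Set aside untreated siblings and a group that receives cryoprotectant without cooling. Measure all groups at the same age, since size changes with development.

2. Record video 24 hours after warming. Let S be the number of normally shaped bodies traveling forward. Leave out anything ragged, motionless, or turning on the spot.

3. Photograph about 100 swimmers per group, chosen without regard to size, along with a stage micrometer. Hold each in a shallow well with at most 1 µl of culture water, and flatten the meniscus so it does not act as a lens.

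4. Fit ellipses and calculate V = (4/3)πb²c, with b as half the long axis and c as half the short axis. This assumes a flattened spheroid. It overestimates elongated planulae, but that error cancels in a ratio if the groups have the same proportions.

5. Compare the volume histograms and medians. This is the deciding step, and a glance cannot replace it, because a piece with a third of the volume retains about 70% of the length. Swimmers much smaller than both control groups suggest breakage. If the cryoprotectant group is equally small, the solution may be shrinking them. Recovering fewer than 120 proves nothing about breakage, since deaths can offset the extra pieces.

6. Give your manager 100 × S/N together with the ratio of treated to untreated median volume.

If sizes match, it is reasonable to call that percentage survival. If they have dropped, call it swimmer yield, an upper bound on whole-larva survival. Before retiring any adults, test whether thawed swimmers become polyps.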